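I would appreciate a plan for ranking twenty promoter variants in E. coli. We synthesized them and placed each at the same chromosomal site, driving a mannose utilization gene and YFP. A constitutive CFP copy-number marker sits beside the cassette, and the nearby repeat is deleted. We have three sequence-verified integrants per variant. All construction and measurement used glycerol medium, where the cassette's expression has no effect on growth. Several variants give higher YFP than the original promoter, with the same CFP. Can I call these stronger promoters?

Yes, the ordinary reading is appropriate here. An unchanged neighboring marker becomes misleading when cells have been selected for making more of a gene's product. That selection can enrich duplications that contain the useful gene but omit the marker, and such duplications form even without a flanking repeat.

Your strains were built and measured in a medium where extra expression gives no advantage. Nothing has enriched those rare duplications, and you introduced the promoter changes deliberately into a common background. That is already the reconstruction test one would request for an evolved mutation, so you can proceed without a separate dosage assay.

1. Grow all three integrants of each variant in the same glycerol medium. Include the original promoter strain, a nonfluorescent parent, and medium blanks on each plate, and vary the well positions.
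2. Read optical density, YFP, and CFP over the same density window in exponential growth. Keep detector settings fixed and signals within the linear range.
3. Subtract the medium blanks and divide each fluorescence value by optical density. Then subtract the corresponding value for the nonfluorescent parent.
4. Divide corrected YFP by corrected CFP for each well. Divide that result by the mean ratio for the original promoter on the same plate to obtain relative activity.
5. Repeat on separate days. Average the repeated readings for each integrant, then report the mean and uncertainty across the three integrants.
6. Rank the variants by relative activity, treating those you cannot distinguish within that uncertainty as tied.

Variants that reproducibly exceed the original can be reported as stronger under these growth conditions. State the medium and growth phase alongside the ranking, since promoter activity can depend on both.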